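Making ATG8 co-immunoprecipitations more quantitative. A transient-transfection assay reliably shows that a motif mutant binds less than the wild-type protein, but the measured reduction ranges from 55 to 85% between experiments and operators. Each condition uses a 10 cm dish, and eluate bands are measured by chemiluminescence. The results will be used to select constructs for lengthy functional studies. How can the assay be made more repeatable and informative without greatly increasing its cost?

The biggest gain will probably come from measuring within the linear range and normalising properly. Run 100, 50, 25 and 12.5% of the wild-type eluate on every gel and read the mutant against that curve, using unsaturated camera exposures or fluorescence. Divide prey by recovered bait, and adjust plasmid amounts until prey inputs match.

Washing is the next likely source of scatter, because LIR complexes dissociate quickly. Standardise on, for example, a one-hour capture and three cold, timed 1 ml washes, handling few tubes at once. Fix cell density, harvest time and lysate concentration too.

To reduce transfection variation, split one ATG8 bait lysate among separately expressed variants. Cheaper still, use a single batch of bacterial GST-LC3B or GST-GABARAP, which often allows six-well cultures, and reserve co-IP for finalists. Include tag-only and known binding-deficient controls, and compare three independent experiments. Having both operators process one shared lysate will quickly show whether the variation arises before or after lysis.

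A 55 to 85% reduction is ordinary scatter for co-IP, so classify constructs as normal, intermediate or near background instead of ranking them finely. Your mutant retains 15 to 45% of the wild-type signal, which could support function. Before committing to long studies, look for one near background with normal expression and intact binding to an unrelated partner. Test finalists against all six ATG8s, since a point mutant can lose one and keep others. If binding persists and the motif lies outside a folded domain, try a short deletion of the core and its C-terminal flank.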